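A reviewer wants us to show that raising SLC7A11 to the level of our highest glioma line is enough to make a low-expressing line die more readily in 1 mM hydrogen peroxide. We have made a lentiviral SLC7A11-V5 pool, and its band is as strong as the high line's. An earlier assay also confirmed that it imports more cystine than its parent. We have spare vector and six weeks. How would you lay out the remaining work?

First, measure cystine uptake in the pool and the high glioma line side by side, with the parent as baseline. Beating the parent shows only that some added protein works. With equal bands, your pool probably transports less than the high line. The likely reason is that introduced SLC7A11 must compete with resident transporters for SLC3A2, without which it cannot reach the cell surface.

That difference could reverse your answer. Around fivefold uptake can protect against this peroxide dose, whereas uptake approaching tenfold can increase death.

1. For the comparison, give each well of a 12-well plate medium with 5 µM cystine and 0.04 µCi of [14C]cystine. Harvest while the signal still rises linearly, and use erastin to establish specificity. Keep peroxide out of these wells because it raises uptake, and avoid depleting intracellular glutamate, which lowers it.
2. Convert the readings to background-corrected counts per cell, then to multiples of the parent. The high line's multiple is your target. It may be near ten, but use what you measure.
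3. Use the spare vector now to make several more pools, including some whose bands clearly surpass the high line's, and assay them the same way.
4. Carry forward the pool that meets the uptake target, and identify it by that value in the manuscript. Expect to show the reviewer a stronger band than the natural one.
5. Report uptake per unit of total protein alongside normalised band intensity. Support for the mismatch is limited to a few lines with C-terminal tags, so you need your own estimate. Should the reviewer ask about the unproven mechanism, measure surface SLC7A11 and try co-expressing SLC3A2.
6. Challenge the chosen pool, the parent, an empty-vector control and the high line with peroxide together. Glucose starvation would be a weaker check of the match, as moderate importers also become sensitive.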